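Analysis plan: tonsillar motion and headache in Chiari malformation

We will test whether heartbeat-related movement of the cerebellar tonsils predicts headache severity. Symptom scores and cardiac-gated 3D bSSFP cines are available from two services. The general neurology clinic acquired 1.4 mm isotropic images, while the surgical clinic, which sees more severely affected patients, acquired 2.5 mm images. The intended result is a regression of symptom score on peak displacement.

Brain cine voxels larger than about 1.8 mm can exaggerate the displacement recovered by phase-based optical flow, even after matrix and physical smoothing are harmonized. The estimator relies on intensity, and changing brightness where tissue and fluid share a voxel may pass for motion. Because our sicker patients have coarser images, pooling could manufacture an association.

The primary regression will therefore use only 1.4 mm data. Surgical clinic data will be modelled separately. We will apply no conversion factor, since the evidence is qualitative and the mechanism unconfirmed. Pooling will require duplicate volunteer scans under both protocols to agree within scan-rescan variability.

After common padding, a six-orientation complex steerable pyramid will provide amplitudes A and phases φ. Phase changes Δφ will be restricted to harmonics one through four over five repeated cycles. We will fit displacement u by minimizing Σ W·A²(∇φ·u − Δφ)², using all orientations, the two finest levels, and Gaussian weights W with an initial σ of 6 mm. Motion exceeding 1.5 voxels will be masked before conversion to millimetres. We will also record heart rate and screen for global flicker.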